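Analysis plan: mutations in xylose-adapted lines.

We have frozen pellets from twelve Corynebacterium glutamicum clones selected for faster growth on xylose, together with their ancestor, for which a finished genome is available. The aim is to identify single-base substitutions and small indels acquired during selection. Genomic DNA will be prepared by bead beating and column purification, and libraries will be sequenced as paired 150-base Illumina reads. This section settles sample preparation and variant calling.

A read can be no longer than the molecule it comes from, so extraction must preserve as much length as the platform needs. That becomes a difficulty when C. glutamicum is prepared for long reads, because physical disruption can reduce its DNA to 2–8 kb. A project needing about 20 kb would have reason to use Zymolyase, a preparation containing protease, with mixed detergents and DTT.

Our reads are 150 bases long, and library inserts will measure only a few hundred. Bead-beaten DNA comfortably exceeds this, so extraction will proceed as proposed.

We will disrupt all thirteen pellets with identical settings, treat with RNase A and purify on columns. DNA will be quantified by fluorometry and checked on a gel for severe degradation. Libraries will be sequenced to a target depth of at least 50-fold.

Trimmed reads will be aligned to the ancestral reference, and variants will be called with a haploid model. We will discard calls shared with the resequenced ancestor and confirm leading candidates by PCR and Sanger sequencing.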